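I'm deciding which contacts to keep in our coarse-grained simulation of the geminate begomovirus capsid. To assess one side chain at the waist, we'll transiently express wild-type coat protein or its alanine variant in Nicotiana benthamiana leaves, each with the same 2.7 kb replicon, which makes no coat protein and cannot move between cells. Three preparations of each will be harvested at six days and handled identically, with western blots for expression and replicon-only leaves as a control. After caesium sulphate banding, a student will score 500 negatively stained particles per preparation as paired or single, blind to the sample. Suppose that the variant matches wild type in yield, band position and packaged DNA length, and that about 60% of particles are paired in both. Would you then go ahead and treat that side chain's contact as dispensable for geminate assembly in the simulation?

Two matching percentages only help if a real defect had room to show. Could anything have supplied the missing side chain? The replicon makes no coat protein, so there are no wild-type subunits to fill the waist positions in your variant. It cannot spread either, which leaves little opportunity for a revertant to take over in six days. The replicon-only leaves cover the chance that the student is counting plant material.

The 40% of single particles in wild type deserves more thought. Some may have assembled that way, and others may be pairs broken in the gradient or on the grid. If single shells can assemble here, though, two of them lying together would also be scored as a pair. A geminate capsid consists of two incomplete shells fused at the waist, and your student's categories do not test for fusion. Two closed shells sharing one 2.7 kb molecule would have nearly the same ratio of protein to DNA, so yield, band position and DNA length could all match while the waist was missing.

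Such doubles have been observed in experiments with transiently expressed coat protein, even wild type, although the DNA tether is only inferred. An interface mutant can make plenty of them and no detectable geminates. The evidence covers few substitutions, so I cannot say whether yours behaves that way.

I would keep the contact for now and have the same images rescored blind, with criteria set on wild type. Count a pair as geminate only if a straight dividing line crosses its full width, and record pairs with two rounded outlines separately. If true geminates are as frequent in the variant as in wild type, you can drop the contact.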